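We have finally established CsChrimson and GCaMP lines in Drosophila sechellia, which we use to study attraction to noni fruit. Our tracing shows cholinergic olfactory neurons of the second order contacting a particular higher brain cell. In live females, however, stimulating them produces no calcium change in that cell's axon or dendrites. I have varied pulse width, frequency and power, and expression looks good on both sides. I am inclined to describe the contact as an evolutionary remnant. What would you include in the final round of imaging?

The most valuable addition is a recording with inhibitory receptors blocked. An intact brain can suppress a connected neuron so thoroughly that no calcium response is detectable, and further adjustments to the light may just give you more flat traces.

1. Center the field on the dendrites at the traced contact. Evaluate the axon separately, as it can remain equivocal when dendrites respond. Use females of one mating state, and verify activation in another known target if you have one.

2. Obtain a reference recording in carbogenated saline. Deliver 10 ms red pulses at 40 Hz for 5 s, four times, with 20 s between trains.

3. Switch to saline containing 150 µM picrotoxin and 50 µM CGP54626. Together they block GABA-A receptors, glutamate-gated chloride channels and GABA-B receptors. After 15 minutes, repeat the stimulus without washing out.

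4. Test 300 µM picrotoxin with the same CGP54626 concentration, which may give a larger signal. These amounts derive from a single connection and may need adjusting for your species, so compare both. Save tetrodotoxin and excitatory antagonists until there is a response to challenge.

5. Put females lacking retinal or the driver through identical baths. This is essential, because even unconnected neurons become spontaneously active once inhibition is lifted. Count only activity timed to the light.

6. Express signals as ΔF/F = (F − F0)/F0, using the mean from 10 s to 0.2 s before onset as F0. Take the integral from onset to 1 s beyond offset, relative to the second preceding the train. Average within animals, aim for 10-20 per group, and use Mann-Whitney tests with Holm adjustment.

A response confined to drug-treated experimental females would indicate a functional pathway and undermine the remnant interpretation. It would not show that the link is monosynaptic or regulated by internal state. Publish the drug-free data with it. Should the cell stay quiet, say only that you detected no response under these conditions.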